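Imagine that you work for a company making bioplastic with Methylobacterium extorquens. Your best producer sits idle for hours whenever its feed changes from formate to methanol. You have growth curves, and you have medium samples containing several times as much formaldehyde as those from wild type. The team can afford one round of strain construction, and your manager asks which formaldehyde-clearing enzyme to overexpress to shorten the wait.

Before you choose an enzyme, ask whether there is any excess inside to clear. An overflowing bucket and a leaking bucket both wet the floor. Likewise, your producer could have a perfectly normal internal pool, and you would spend your only construction round on the wrong problem.

So open the cells. Inoculate producer and wild type densely, around OD600 0.2, and match their lanthanide supply, which can shift internal peaks about threefold. Every two to three hours, count viable cells and pellet 5 mL. Remove all the medium, bead-beat in a small, known volume of buffer with cooling, and clear the debris. Mix equal volumes of lysate and 34 mM Purpald, wait 20 minutes, develop with periodate, and read against standards at 550 nm. Scale that concentration by buffer volume over total cell volume.

If the producer exceeds wild type while losing viability, faster clearance is worth trying. If it stays normal and viable while spilling formaldehyde and formate, investigate carbon retention. Either pattern is only a correlation, which your engineered strain will then test.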